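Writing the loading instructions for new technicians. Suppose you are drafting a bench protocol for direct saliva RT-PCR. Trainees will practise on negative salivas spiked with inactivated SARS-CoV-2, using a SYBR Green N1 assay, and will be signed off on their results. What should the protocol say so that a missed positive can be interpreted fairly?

These Ct values come from saliva that is heated, buffered and pipetted into the reaction with no purification, so its sediment can travel too. The customary mix before pipetting delays Ct and makes some spiked samples negative.

Write the step this way: "Finish mixing when you add buffer. Leave the tube for at least five minutes. Transfer 5 µL of upper liquid into 15 µL of master mix. If the sediment is disturbed, let it settle again."

Trainees may ask why. Inhibitory particles are the likely explanation, though debris might instead upset the transfer or the fluorescence reading. The instruction is the same whichever is right.

Because findings vary between laboratories, include an exercise. Split several heated, buffered, spiked salivas and run freshly mixed and settled portions in replicate on one plate. Repeatedly late or absent signals after mixing, in even some salivas, show that your assay is affected.

About a tenth of spiked salivas fail despite settling, so one miss does not prove poor technique. Make waiting and drawing only supernatant requirements for sign-off.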